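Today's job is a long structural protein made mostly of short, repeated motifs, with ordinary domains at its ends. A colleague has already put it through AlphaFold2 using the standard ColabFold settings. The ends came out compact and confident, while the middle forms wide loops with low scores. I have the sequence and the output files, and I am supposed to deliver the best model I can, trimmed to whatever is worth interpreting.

Low-complexity repeats can be nearly empty in an MMseqs2 alignment even when the databases hold many similar sequences, probably because the search suppresses compositionally biased matches. AlphaFold2 then tends to draw coil. So I cannot trim the middle until I know what the predictor was given.

I will cut the protein into fragments below about 1,000 residues, keeping domains whole. The repeats stay unmasked, since masking would discard the information I want. I will search each fragment with Jackhmmer against UniRef90, small BFD and MGnify and merge the hits. Minimum query coverage of 50% and minimum identity of 20% are workable starting values, though they may not be optimal.

The decisive check is the number of non-gap sequences at each position in the two alignments. Jackhmmer may find hundreds of times more, but they must cover the repeats themselves. If the default was already deep there, I expect little change. If a short end domain loses its homologues, I will lower the coverage threshold.

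Next I will predict five models with eight ensemble passes, which resample the alignment and are set separately from recycles, and relax them with Amber. I will compare topology across models, independent runs and the protein's other repeat regions. A recurring fold is worth keeping as a hypothesis even at a pLDDT near 50, without trusting its atomic details.

My report will give depth and pLDDT per domain for both searches and say whether the fold depends on the alignment. Support for this approach is still narrow. Extra hits may share only composition, AlphaFold2 can invent solenoids, and some repeats really are disordered. Any candidate therefore needs testing against diffraction, chemical shifts, NOE contacts and electron microscopy dimensions from the relevant physical state. Circular dichroism alone will not do, because polyglycine-II and polyproline-II conformations can resemble disorder.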